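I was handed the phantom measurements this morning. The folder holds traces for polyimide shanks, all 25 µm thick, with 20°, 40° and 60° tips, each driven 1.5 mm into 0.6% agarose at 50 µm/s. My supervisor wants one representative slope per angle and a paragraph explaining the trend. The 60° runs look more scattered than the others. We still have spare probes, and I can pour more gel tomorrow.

My instinct is to average by angle, but that could blend two different events. The 20° and 40° tips should split the gel cleanly, with hardly any rise after entry. At 60°, I could get either straight cracks or cones that compress the material ahead. Cones can steepen the slope by tens of times or more, so a mean might describe none of those runs.

I'll fit slopes before and after puncture in every file, calculate after divided by before, and flag ratios above roughly 0.3. I'll also look for changes midway.

Can I label the flagged runs conical? I can't yet, because rubbing along the shank could raise the ratio too, and friction sometimes supplies most of the force. Tomorrow I'll film repeats with DiI, 2 mg/mL in ethanol, allowing seconds for staining. I'll track whether the tip lags the stage and keep recording during retraction to check drag.

Then I'll report slopes by observed crack type, leaving the old labels provisional. Other groups don't all see the same behavior, so I need to establish it in our gel.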